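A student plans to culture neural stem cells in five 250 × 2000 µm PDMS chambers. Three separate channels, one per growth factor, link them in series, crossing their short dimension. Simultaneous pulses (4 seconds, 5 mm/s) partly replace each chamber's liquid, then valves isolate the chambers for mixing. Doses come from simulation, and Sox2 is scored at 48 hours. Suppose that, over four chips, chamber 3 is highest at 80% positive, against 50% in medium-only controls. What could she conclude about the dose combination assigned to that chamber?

She could conclude that the combination assigned to chamber 3 maintains Sox2 better than medium alone, by about 30 percentage points at 48 hours, and was the best performer of the five tested, provided the difference is consistent across the four chips.

Attributing the result to that combination requires that the three streams do not mix appreciably during loading and carry one another's factors downstream. At this scale and speed, flow is laminar, so simultaneous streams run side by side and exchange material mainly by diffusion. A growth factor with a diffusion coefficient of roughly 100 µm²/s spreads about 30 µm in four seconds, whereas each stream has roughly 670 µm of the chamber's length. Exchange is therefore confined to thin boundaries, and full mixing happens only after the valves close. The simulated doses are a reasonable description of what the cells receive.

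Because all three factors vary together, the result applies to the mixture as a whole. It does not identify which factor drives the effect or establish an optimum among untested combinations.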